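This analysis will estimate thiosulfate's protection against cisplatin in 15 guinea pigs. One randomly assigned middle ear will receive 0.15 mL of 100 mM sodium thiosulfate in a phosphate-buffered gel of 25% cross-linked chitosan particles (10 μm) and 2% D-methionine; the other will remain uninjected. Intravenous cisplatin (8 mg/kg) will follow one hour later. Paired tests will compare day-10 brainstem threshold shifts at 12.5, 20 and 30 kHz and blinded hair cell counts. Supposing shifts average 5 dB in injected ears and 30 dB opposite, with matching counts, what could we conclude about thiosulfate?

A 25 dB smaller shift with matching hair cell survival would appear to show that thiosulfate protects the cochlea, as expected from its ability to inactivate cisplatin. Both ears share the same systemic dose.

However, the uninjected ear lacks every ingredient of the gel. Chitosan might bind some platinum, but 10 μm particles will stay in the middle ear while cisplatin reaches the cochlea through the blood, so they are unlikely to intercept much. D-methionine is the serious alternative. At 2%, it is about 130 mM, more concentrated than the thiosulfate. It is small enough to cross the round window, binds platinum through its sulfur and is itself an otoprotectant. It could plausibly provide much or all of the benefit.

We could therefore conclude that the complete formulation protects, but could not assign any share of the 25 dB to thiosulfate. To estimate that share, we will change the design so that the opposite ear receives the same chitosan and D-methionine gel without thiosulfate, matched for pH and osmolality.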